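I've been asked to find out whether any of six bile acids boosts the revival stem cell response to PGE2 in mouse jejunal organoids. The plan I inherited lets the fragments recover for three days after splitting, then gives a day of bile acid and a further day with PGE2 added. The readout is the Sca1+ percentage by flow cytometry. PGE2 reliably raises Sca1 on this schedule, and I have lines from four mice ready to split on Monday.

The first thing to do is move bile acid addition to Day 1. YAP drives the revival state, and it comes on by itself for about 72 hours after plating before fading. If a bile acid prolongs that activity but cannot start it, three days of recovery leaves it little to work on, and I could lose the whole effect. Our reliable PGE2 response wouldn't warn me, because PGE2 alone also works in older cultures.

So I'll plate on Monday, Day 0, and add bile acid or vehicle on Tuesday. On Wednesday I'll refresh each with or without 500 nM PGE2, using less if the response saturates. On Thursday I'll measure Sca1+ cells as a percentage of live cells. Splitting will raise the background, but controls of the same age account for that.

For each mouse, I'll calculate (combination − PGE2 alone) − (bile acid alone − vehicle). A value that is reproducibly above zero means the effect is more than additive. I'll run 500 µM melatonin alongside to show that the schedule can detect potentiation. Hits get confirmed by Clu expression, and I'll use a death stain, since fewer buds might only mean reversible quiescence.

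I don't yet know when YAP falls in our lines. Spare untreated wells can be stained for nuclear YAP each day through Day 4, so I can make sure dosing precedes the decline. For hits and any negative we care about, I'll compare Day 1 and Day 3 starts with equal exposures, measuring active YAP and its targets. An early-only effect would suggest that the compound sustains existing activity.

The evidence for this timing is thin, resting on high-dose melatonin in mouse organoids, and the mechanism is inferred. Bile acids might act another way. Even so, any negative from the old plan goes down as untested during early YAP activity until I repeat it on Day 1.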